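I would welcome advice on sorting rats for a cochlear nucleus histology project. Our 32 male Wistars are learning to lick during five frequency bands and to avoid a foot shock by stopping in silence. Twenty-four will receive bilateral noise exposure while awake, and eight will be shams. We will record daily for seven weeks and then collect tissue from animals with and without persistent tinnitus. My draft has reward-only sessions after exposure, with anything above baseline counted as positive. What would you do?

The change that matters most is to continue limited shock after exposure. Reward-only sessions weaken suppression even in shams, so your tinnitus tissue group would include false positives. Tinnitus-like licking can withstand a light schedule.

1. Find each rat's lowest one-second current that breaks spout contact, usually 0.25–0.75 mA.
2. Finish training with shocks on no more than half of silent licks and none in the first two seconds of silence. Allow at most two per preceding band and ten per session.
3. Take the upper limit of four stable baseline sessions as the cutoff, roughly one lick per silent trial.
4. Run all 32 rats on identical settings before and after exposure.
5. Assign a rat to the persistent group if silent licking after at least one band stays above cutoff through weeks five to seven. Nearly all exposed rats look positive early on.

Before collecting tissue, confirm that shams stayed suppressed, sound licking held steady, and positive and negative rats have similar hearing thresholds. These labels lack independent verification, and some apparently recovered rats may have relearned the task.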